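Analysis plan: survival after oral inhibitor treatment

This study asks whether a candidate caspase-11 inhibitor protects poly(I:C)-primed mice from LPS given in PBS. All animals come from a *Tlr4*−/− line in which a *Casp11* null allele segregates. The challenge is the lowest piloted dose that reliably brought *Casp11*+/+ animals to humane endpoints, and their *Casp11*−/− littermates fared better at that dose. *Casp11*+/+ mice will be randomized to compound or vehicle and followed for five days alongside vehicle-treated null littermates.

The challenge dose will be used as selected. Dose choice can confound this kind of study when death requires TLR4 as well as caspase-11, as it can in primed wild-type mice given moderate amounts of LPS. A TLR4 blocker then resembles a caspase-11 inhibitor. Here every animal lacks TLR4, so the lethality is already independent of it and the compound has no such receptor to block. No dose increase or further calibration is needed.

The primary outcome will be time from challenge to humane endpoint, scored by staff blinded to treatment. Survivors will be censored on day five. We will plot Kaplan–Meier curves and compare compound with vehicle by a two-sided log-rank test at the 0.05 level. Pilot survival times will set group sizes for 80% power, and body temperature will be a secondary outcome.

The null littermates will indicate the most protection expected from selective inhibition. Improved survival will be reported as consistent with inhibition of the caspase-11 pathway, with enzyme assays used to support action on caspase-11 itself.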